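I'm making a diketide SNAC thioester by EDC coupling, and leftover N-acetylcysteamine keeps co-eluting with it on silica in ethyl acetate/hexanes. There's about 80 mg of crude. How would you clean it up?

I'd run it through a short column topped with copper sulfate impregnated silica. Copper holds the free thiol as a thiolate while the thioester passes through, so you no longer need a difference in Rf.

Dissolve about 1 g of copper sulfate pentahydrate in enough water to slurry 10 g of silica, remove the water on the rotovap, and dry at about 120 °C until free flowing. For 80 mg of crude, put 1 to 2 g over 4 to 5 g of ordinary silica, which catches stray copper. Load in a little dichloromethane and elute with your usual ethyl acetate/hexanes. The copper layer should discolor as it binds thiol. Check fractions by UV and with Ellman's reagent, which turns yellow immediately with free thiol, and repeat on a fresh plug if necessary.

If your diketide is a beta-keto thioester, test a few milligrams first, because it can chelate copper and stick. In that case, exploit the thiol's water solubility instead. Dissolve the crude in 20 mL of ethyl acetate, wash three or four times with 5 mL of water, then with brine, and dry. Keep the washes until you have checked recovery, since small SNAC esters are somewhat water soluble too. Follow with plain silica in 1 to 4% methanol in dichloromethane if TLC shows separation. Avoid strongly basic washes, which risk hydrolysis, elimination or epimerization.

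If an impurity persists but is Ellman's negative, suspect the disulfide, which copper won't reliably remove. A C18 cartridge or preparative HPLC with roughly 5 to 50% acetonitrile in water is the best fallback.

Next time, provided you can spare the acid, use about 0.9 equivalents of N-acetylcysteamine. Excess acid comes out with a quick, cold bicarbonate wash.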